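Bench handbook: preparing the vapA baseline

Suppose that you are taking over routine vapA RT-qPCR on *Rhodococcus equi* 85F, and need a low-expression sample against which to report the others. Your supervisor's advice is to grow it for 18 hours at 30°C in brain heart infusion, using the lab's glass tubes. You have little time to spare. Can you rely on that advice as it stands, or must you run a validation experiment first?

You can rely on it without a separate validation. In this strain and under these conditions, vapA stays off in glass. It is plastic that needs prior testing, since some disposable tubes trigger expression at 30°C, reaching about 70 times the glass mRNA level with strongly inducing polypropylene.

1. Take glass tubes for both starter and culture, and record the material. Someone who reads only "tube" may pick up a disposable.
2. Grow the starter overnight at 30°C and pH 7, so that the inoculum begins uninduced.
3. Adjust to OD600 0.1 in 3 mL of brain heart infusion, then incubate for 18 hours at 30°C and 200 rpm. These conditions give roughly one two-hundredth of the transcript found in glass at 37°C.
4. Handle killed cells and RNA in ordinary plastic, because neither can respond to it.
5. Allow a plastic culture tube only after at least three from its lot match three glass tubes at 30°C, using a shared starter and a 37°C glass positive. Retain a glass control afterward, since sampling cannot certify every tube.

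You already have the glassware, so set up the starter tonight.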